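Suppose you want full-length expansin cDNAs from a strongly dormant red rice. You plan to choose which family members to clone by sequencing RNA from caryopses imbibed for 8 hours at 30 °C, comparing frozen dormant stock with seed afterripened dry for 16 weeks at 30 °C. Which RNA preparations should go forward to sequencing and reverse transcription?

Start with how the samples acquire their scores. In one such red rice, and possibly others, imbibed dormant seeds give an RNA Integrity Number (RIN) of 8–9, while fully germinable afterripened seeds give 6–7. Thus:

afterripened RIN ≈ dormant RIN − 2.

A threshold of 7 or 8 can then sort tubes by treatment, discarding the very seeds whose expansins you want. It follows that you should arrange acceptance near 6 and pilot both lots together.

Each score also reflects both the seed and its extraction, and repeating one protocol cannot separate the two. So, given a gap, re-extract both powders by another method suited to starch. If the gap vanishes, adopt that method and your normal threshold.

If it persists, integrity and dormancy status vary together and must be reported as confounded. Finally, RIN mainly reflects ribosomal RNA, so it cannot tell you whether a particular message is whole.

With a persistent gap, therefore, sequence both groups identically, check their overall profiles, and attempt cloning first for expansins with reads along their entire length.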